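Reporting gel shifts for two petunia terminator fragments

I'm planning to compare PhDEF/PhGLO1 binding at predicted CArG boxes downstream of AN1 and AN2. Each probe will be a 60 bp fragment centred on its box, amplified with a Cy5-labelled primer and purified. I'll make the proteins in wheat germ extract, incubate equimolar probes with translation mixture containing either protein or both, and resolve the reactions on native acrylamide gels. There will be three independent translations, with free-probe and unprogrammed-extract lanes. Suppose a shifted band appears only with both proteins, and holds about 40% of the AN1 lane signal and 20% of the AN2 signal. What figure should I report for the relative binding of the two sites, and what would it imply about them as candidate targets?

Let's start with what we are counting. Each probe carries one Cy5, and we divide shifted signal by total lane signal, so labelling efficiency largely cancels. With equal lengths and concentrations, 40% and 20% are directly comparable.

Could the mixture simply stick to any labelled DNA? For extract proteins or dye stickiness to explain the band, we would expect it in the unprogrammed or single-protein lanes too. Instead it needs both partners, as expected for these obligate heterodimeric MADS proteins. The heterodimer itself could bind nonspecifically, but it would have to hold a fifth or more of a short probe in a defined band throughout electrophoresis. Weak binding of that kind usually dissociates or smears, so CArG recognition is much likelier. A box-mutated probe would confirm the exact contact site.

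We should also distinguish occupancy from affinity. The bound fractions differ twofold, whereas the bound-to-free ratios are 40/60 and 20/80, about 2.7-fold apart. That second figure approximates relative affinity only if free active protein is similar in both reactions and the complexes survive the gel equally. The distinction changes the number modestly and leaves the ranking intact.

We can therefore report about twofold more binding to the AN1 fragment than to AN2 under these conditions, giving the 40% and 20% values. Both are bound in vitro in a PhDEF/PhGLO1-dependent manner and remain plausible direct targets, with AN1 the stronger site in this assay. Establishing regulation in petals would need occupancy and expression evidence.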